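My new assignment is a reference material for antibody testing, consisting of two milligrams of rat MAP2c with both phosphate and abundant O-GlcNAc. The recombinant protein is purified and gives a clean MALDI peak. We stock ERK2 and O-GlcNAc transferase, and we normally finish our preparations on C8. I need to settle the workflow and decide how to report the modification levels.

Glycosylation will probably be incomplete, so I must consider when I can still enrich its product. For the related protein tau, C8 enrichment works before phosphorylation and becomes undetectable afterward, probably because the many phosphoforms blur a small retention difference. Running both enzymes and purifying at the end could leave me with crude occupancy. Phosphate helps tau glycosylation by less than half again, while sugar hardly changes ERK2's overall output.

My provisional order is thus to glycosylate, collect narrow C8 fractions, save the richest, and desalt and reglycosylate the remainder. After a second separation, I will phosphorylate the combined rich fractions and keep the whole product.

I cannot assume that MAP2c behaves like tau, so two small checks come first. I will see whether GlcNAc count, the mass increase divided by 203 Da, varies across the unphosphorylated peak. I will also give glycosylated and untreated aliquots ERK2 and compare their further mass increases divided by 80 Da. If enrichment works and phosphate counts agree, I will scale up and report both counts as averages.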